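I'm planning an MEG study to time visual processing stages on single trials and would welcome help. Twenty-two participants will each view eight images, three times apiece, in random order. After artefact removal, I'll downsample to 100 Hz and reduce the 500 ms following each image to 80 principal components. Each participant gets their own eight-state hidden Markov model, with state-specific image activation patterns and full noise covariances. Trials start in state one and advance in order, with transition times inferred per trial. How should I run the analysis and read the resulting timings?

Start by comparing the data with the model's size. Each participant supplies 24 trials of 50 samples, so 1,200 time points, or about 150 per state, and neighbouring samples are correlated. Each state needs 640 activation values and 3,240 covariance parameters. Its covariance will be poorly estimated, and singular if the state gets fewer than about 90 samples. Each image pattern rests on only three trials.

The model can therefore fit noise, and transition times will depend heavily on initialisation. Because you impose the order, it will return a tidy sequence even when no distinct stages exist.

Collect far more repetitions, roughly 50 to 100 per image, which is feasible in one session. Reduce to perhaps 10 to 20 components, use a shared or shrunken covariance, and choose the number of states on held-out trials. Check that you can recover known transitions from simulations with realistic noise, and that varying timings predict held-out data better than fixed ones.

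As designed, the timings cannot be read as processing stages, so enlarge the experiment and simplify the model before recording.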